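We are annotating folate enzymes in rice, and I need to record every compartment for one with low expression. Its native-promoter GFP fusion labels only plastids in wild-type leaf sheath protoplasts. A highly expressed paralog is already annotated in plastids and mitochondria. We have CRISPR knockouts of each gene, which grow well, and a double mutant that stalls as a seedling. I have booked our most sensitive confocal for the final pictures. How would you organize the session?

Taking better pictures of wild type is the standard next move, but it leaves the paralog in the cells. An abundant, redundant paralog can keep a weakly expressed protein undetectable in one compartment despite more sensitive imaging. Your mutants suggest redundancy, and the paralog's distribution points to mitochondria. Build the session around comparing genotypes.

1. Confirm that the paralog's CRISPR line is a true knockout. Use that healthy single mutant, since cells from stalled seedlings are hard to interpret.
2. Make sheath protoplasts from this line and wild type on the same day, and give both your native-promoter fusion. This is the essential pair, because the construct stays constant.
3. Give another wild-type batch the fusion under a strong promoter, such as maize ubiquitin, to see whether more protein reveals the location.
4. Prepare the tagged paralog as a positive control. Stain mitochondria throughout, and derive thresholds from dye-only cells of each genotype.
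5. Image roughly 24 hours after transfection with the same settings for both genotypes. Expose for mitochondria even if plastids saturate. Assess overlap in individual optical sections, as projections can mislead, and tally the fraction of positive cells per preparation.

Mitochondrial fluorescence in both the knockout and the strong-promoter sample supports a second location. Fluorescence in the latter alone might reflect mistargeting. Run RT-qPCR to see whether the knockout induces your gene, and seek confirmation through wild-type organelle proteomics or compartment-specific complementation. A dark stable native-promoter line would not rule the location out.

Annotate each compartment with its genotype and promoter, without inferring wild-type amounts or a mechanism. The basis for this plan is slim and comes from Arabidopsis, so test any difference in rice by restoring the paralog or using an independent allele.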